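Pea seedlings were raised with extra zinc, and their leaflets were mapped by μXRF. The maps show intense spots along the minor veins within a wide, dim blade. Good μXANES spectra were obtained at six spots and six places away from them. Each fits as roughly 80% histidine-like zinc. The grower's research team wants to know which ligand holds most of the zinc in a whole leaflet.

Measure bulk XANES on matched frozen or intact leaflets, and compare the spots against it using the same standards and calibration. The reason follows from how the signal arises.

At a given thickness, fluorescence scales roughly with zinc concentration. Good spectra require high counts, so even the places away from spots may be enriched. Locate them on the map's intensity histogram, allowing for thickness.

Now sum the background-subtracted counts of all pixels in the sampled intensity range, and divide by the total for a representative map. Call this share w. A bulk spectrum weights each pool by its zinc content, so a species with fraction f in the sampled pool obeys

f_bulk = w × f + (1 − w) × f_rest.

The unmeasured f_rest can lie anywhere from 0 to 1. Supposing w is 0.3, an f of 0.8 allows f_bulk to range from 0.24 to 0.94. Histidine could thus be either a minority ligand or the dominant one.

Further agreeing points at similar loading refine f but leave f_rest unknown. Bulk XANES supplies f_bulk directly.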